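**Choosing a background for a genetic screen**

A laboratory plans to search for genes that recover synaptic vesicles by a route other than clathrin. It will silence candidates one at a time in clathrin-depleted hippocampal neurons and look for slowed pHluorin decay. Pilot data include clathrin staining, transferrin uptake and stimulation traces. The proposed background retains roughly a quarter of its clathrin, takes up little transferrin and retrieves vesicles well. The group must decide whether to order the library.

The screen assumes that the surviving retrieval uses another route, and poor transferrin uptake cannot establish that. A quarter of normal clathrin may sustain retrieval, which can then collapse near an eighth, even at physiological temperature. In such a background, a candidate that merely lowers clathrin a little further could appear to define a new pathway.

Calibrate before ordering. Follow depletion daily from about 70% loss to 90% or more. Express background-subtracted somatic staining relative to untransfected neighbors. At matching times, measure transferrin uptake and the initial decay slope of (F − baseline)/(peak − baseline), then plot each against residual clathrin. Reports vary among laboratories, so verify the threshold in the cells to be screened.

If retrieval collapses, check wild-type rescue, acid quenching and the levels of other endocytic proteins. A confirmed block means the proposed screen would probably find modifiers of clathrin-dependent retrieval. If retrieval persists, screen at the deepest healthy depletion, describe it only as tolerant of that loss, and remeasure clathrin for every hit.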